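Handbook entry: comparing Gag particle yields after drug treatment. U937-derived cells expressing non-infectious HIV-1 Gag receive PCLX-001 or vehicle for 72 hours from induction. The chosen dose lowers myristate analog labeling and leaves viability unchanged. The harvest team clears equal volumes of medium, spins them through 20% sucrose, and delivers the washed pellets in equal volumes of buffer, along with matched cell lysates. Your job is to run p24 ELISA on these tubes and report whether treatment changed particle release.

The usual approach is to read p24 as a measure of particles, and its flaw is that the ELISA also counts soluble Gag. That matters in whole supernatant, where blocking myristoylation can raise p24 even as particles disappear, apparently because unassembled Gag still leaves the cells. These samples, however, are washed sucrose pellets. Soluble antigen was left behind with the medium, so the usual reading is right.

1. Lyse equal portions of each pellet in the kit's detergent, because the antibodies must reach Gag inside the particles.
2. Assay dilutions alongside the standard curve, because only readings within its range can be compared reliably.
3. Correct for dilution and divide treated p24 by matched vehicle p24. This ratio gives relative particle-associated Gag, so a value below one means a lower yield.
4. Calculate the same ratio for the lysates, because reduced Gag expression could also lower the yield.
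5. Label the axis "pelleted p24" so that readers know what was assayed. If it falls while cellular Gag holds steady, report reduced particle release. No further separation is needed.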